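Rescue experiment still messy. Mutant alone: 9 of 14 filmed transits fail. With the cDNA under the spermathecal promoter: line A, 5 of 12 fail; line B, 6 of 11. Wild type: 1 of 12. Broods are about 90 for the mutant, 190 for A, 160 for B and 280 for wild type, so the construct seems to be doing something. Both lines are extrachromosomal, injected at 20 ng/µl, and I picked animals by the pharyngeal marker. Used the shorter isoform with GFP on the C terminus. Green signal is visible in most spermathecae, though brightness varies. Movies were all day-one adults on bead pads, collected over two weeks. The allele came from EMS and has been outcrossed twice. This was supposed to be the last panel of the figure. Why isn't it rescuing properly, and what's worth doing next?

You probably have partial rescue, limited by mosaic or variable array expression. A pharyngeal marker doesn't guarantee expression throughout the spermatheca. Both lines improve broods, and you have too few transits to distinguish partial rescue from none.

First, score GFP blind to outcome in each spermatheca you filmed, if you captured it. Failures in dim or patchy ones suggest mosaicism, so select for even expression before filming. Failures in the brightest suggest overexpression, so reinject at 2 to 5 ng/µl or make a single-copy insertion. Next time, aim for 25 to 30 animals per group, one transit each, with array-negative siblings filmed the same day. Also score occupancy in animals killed straight off the plate, since a partly rescued spermatheca may cope in a crawling worm yet fail in an immobilized one.

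If evenly green spermathecae fail at every brightness, suspect the isoform or tag, and try an untagged genomic fragment with its own promoter. That also covers a requirement in the sheath. A second EMS mutation remains possible after two outcrosses, so start two more now and test your allele over an independent null, if available.

For the figure, I'd refilm line A with GFP selection and show broods for both lines against their array-negative siblings. If those differences hold, partial rescue is a respectable last panel. If it stays ambiguous, correcting the mutation by CRISPR is the cleanest test of causality.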